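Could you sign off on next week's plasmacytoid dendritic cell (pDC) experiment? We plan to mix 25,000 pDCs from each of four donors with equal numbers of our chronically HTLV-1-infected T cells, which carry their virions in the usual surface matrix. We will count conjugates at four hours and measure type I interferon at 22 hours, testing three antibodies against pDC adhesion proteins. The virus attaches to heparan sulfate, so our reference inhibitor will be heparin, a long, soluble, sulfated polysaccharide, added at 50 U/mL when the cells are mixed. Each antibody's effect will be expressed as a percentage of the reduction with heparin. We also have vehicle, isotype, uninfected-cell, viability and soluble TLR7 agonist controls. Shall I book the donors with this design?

Every antibody result will be divided by the heparin effect, so I want to work out what heparin does in that well. Your infected cells arrive with virions already clustered in a surface matrix. Heparin meets those clusters just as the pDCs do, and the hope is that it coats the virus and prevents attachment.

That is reasonable for a free virion, but here a long chain with many binding sites lands on a large, sticky patch anchored to a cell. Part of the chain can remain exposed, and leukocytes, as a matter of background knowledge, carry heparin-binding surface proteins. Heparin could therefore tether pDCs to the viral patch. Since pDC sensing of infected cells depends heavily on contact, you could get more conjugates at four hours and more interferon at 22.

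Would the dose prevent that? At a few hundred micrograms per millilitre, it might saturate both surfaces separately and inhibit, but we don't know the capacity of this matrix. Heparin can also loosen viral material from cells. With no wash described, that material stays in the well, so interferon could change independently of conjugates. Nor does viral attachment to heparan sulfate show that the two cells need it to hold together.

I am less worried about toxicity or general suppression of interferon, because your viability and TLR7 controls can reveal those. Isotypes cover nonspecific antibody effects. None of these, however, ensures that heparin produces a reduction. If it does nothing, you divide by noise, and if it enhances contact, a good blocking antibody gets a negative score. Bridging is only a risk, but I am quite sure this denominator is too uncertain to build on.

Please change the analysis so that each antibody is compared with its isotype within each donor, for both readouts. Keep heparin against vehicle as an exploratory arm whose effect may go either way. With that change, book the donors.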